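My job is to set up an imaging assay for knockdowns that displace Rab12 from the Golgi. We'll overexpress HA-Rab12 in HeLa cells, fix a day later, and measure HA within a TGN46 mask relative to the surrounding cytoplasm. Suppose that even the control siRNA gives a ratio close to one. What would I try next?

This readout needs a small, localized population to stand above a mobile one carrying the same label. If the mobile one is plentiful, fixing the whole cell preserves a bright background that flattens any ratio. Soluble Rab12 could make my controls look already displaced, and I'd abandon a workable assay.

Recloning is tempting, but the cytosolic pool can obscure Golgi Rab12 with either terminus tagged. I'd first drain it from unfixed cells: two cold acetate buffer washes, 5 minutes on ice with 40 µg/mL digitonin, a wash, 5 minutes in fivefold buffer, another wash, then fixative.

This hasn't worked uniformly across labs, so before any knockdowns I'd compare extracted, unextracted and untransfected coverslips. If the haze clears and TGN46 keeps its shape, I'll extract every sample and score the extraction-resistant HA intensity at the Golgi.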